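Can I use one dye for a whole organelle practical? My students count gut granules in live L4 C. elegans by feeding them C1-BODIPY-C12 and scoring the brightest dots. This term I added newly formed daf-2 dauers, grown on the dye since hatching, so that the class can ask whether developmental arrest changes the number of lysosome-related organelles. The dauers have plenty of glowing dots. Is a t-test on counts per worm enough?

Best answer: That test would compare different organelles. The brightest dots in L4s are generally gut granules, but in new daf-2 dauers they are mostly lipid droplets, because what this dye highlights depends on stage. Before the class, grow daf-2 and daf-2; glo-4 worms on the same dye and view both as day 0 dauers with identical settings. The double mutant lacks gut granules. If it keeps the dots, your students cannot score them as granules. Only if the dots disappear would your original interpretation be supported.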